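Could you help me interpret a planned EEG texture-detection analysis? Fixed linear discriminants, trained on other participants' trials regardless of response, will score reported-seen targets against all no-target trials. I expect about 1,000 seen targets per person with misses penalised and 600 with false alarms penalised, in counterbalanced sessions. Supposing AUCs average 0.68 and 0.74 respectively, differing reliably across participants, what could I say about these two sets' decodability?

An AUC is the probability that a randomly chosen target scores above a randomly chosen no-target trial, which helps in judging whether 1,000 versus 600 trials matters. Your discriminants are fixed and score single trials, so neither condition benefits from more training or averaging. Trial count changes precision without shifting the expected AUC. Assuming around 1,000 no-target trials per session, the standard errors would be roughly 0.012 and 0.013 per person. Those are nearly equal, well below the 0.06 difference, and give no directional bias. Subsampling to 600 would leave the expected gap intact.

The other consideration is which trials enter each set. Penalising false alarms probably restricts seen reports to targets with stronger internal evidence, whereas penalising misses admits weaker ones. This could account for the whole gap. Against the same no-target distribution, 600 trials with an AUC of 0.74 plus 400 with an AUC of 0.59 give exactly 0.68. That would be a real difference between the sets, which is what you asked about. It would only mislead if you concluded that the penalty improved sensory encoding. For that separate question, you would compare all targets with all no-target trials in each session, regardless of response.

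You can therefore say that reported-seen targets in the false-alarm-penalised condition are more distinguishable from no-target trials, using these discriminants, than reported-seen targets in the miss-penalised condition, with AUCs of 0.74 versus 0.68. The unequal counts do not create that difference. Describe it as the decodability of the two report-selected sets, consistent with a stricter criterion retaining trials that carry stronger neural evidence.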